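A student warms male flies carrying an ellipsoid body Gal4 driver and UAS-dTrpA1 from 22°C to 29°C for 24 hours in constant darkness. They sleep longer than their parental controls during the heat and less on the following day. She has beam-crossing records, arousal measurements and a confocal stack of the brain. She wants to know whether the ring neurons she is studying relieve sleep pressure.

**What should she do first, and why?**

She should repeat the experiment with and without tsh-Gal80, which blocks Gal4 in the ventral nerve cord. Her driver may label cord cells that cause the later drop while brain cells induce sleep. None of her present data excludes this. The separation has been shown for only one driver, so hers needs its own test.

**How should she make the comparison?**

She should confirm with identically imaged GFP that Gal80 removes cord labelling and spares the ring neurons. She then runs all genotypes together under her original conditions, including parental controls with and without Gal80. For heat and recovery separately, she computes (experimental sleep − its baseline) − (control sleep − its baseline) and tests whether Gal80 changes it.

**Suppose only the drop disappears. Was it homeostatic rebound?**

She should not call it that. Provided induction is comparable, the drop requires tsh-expressing cells, probably in the cord. Weaker induction would leave the answer unclear, because it could also shrink a genuine rebound.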